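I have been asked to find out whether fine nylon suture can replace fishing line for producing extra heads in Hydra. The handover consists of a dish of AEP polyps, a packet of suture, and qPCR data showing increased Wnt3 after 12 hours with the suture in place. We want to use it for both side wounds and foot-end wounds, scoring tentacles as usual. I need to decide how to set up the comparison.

An ectopic tentacle count reflects the strain and its remaining head inhibition as well as the wound. Basel and 105 respond to transverse impalement, while AEP gives essentially nothing. With this dish, I could get zeros from both materials and wrongly reject the suture. The qPCR offers no reassurance, because all three strains induce Wnt genes. Even intact Basel does so without making extra heads.

My first job is therefore to obtain Basel. Then I will proceed as follows.

1. I will remove each head and foot immediately before inserting suture or fishing line.
2. For side wounds, I will pierce the middle of the column crosswise and leave the material for 12 hours.
3. For foot-end wounds, I will thread lengthwise, track which end is oral, and cut off that half after 12 hours. The oral wound probably recovers its inhibition first, so skipping this cut would make both materials look useless.
4. Four days after injury, I will count ectopic tentacles per animal, including everything from lone tentacles to those on complete heads.

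The trimmed Basel pierced crosswise with fishing line will double as my positive control. Impaled intact animals will be the negative control, and withdrawing each material immediately will show how much wound duration contributes. To check that suture-induced structures depend on TCF, I can compare recovery in 5 µM iCRT14 with 0.05% DMSO, expecting fewer tentacles with the inhibitor.

I will also run some AEP alongside. Evidence for the strain difference is narrow, and extending it to lengthwise wounds is an extrapolation. If AEP stays bare while Basel responds, I will suspect its background before my handling, without concluding anything about its normal regeneration. A small pilot will give me the frequencies I need to size the real comparison.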